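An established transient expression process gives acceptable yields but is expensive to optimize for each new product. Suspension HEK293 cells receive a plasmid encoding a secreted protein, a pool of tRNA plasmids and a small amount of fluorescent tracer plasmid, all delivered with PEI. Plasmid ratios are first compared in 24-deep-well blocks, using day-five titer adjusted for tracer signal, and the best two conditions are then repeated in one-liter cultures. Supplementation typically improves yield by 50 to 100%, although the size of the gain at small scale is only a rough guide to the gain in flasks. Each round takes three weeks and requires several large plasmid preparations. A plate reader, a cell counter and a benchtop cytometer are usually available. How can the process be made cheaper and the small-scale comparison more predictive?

I would first stop dividing titer by tracer signal. The tRNAs can change tracer translation too, so the adjustment can cancel real gains and distort the ranking. Codon optimization is no safeguard, since tRNA-Thr(UGU) raises even optimized GFP in HEK293 cells, although your own pool and tracer may behave differently. Reanalyze past rounds using raw titer relative to an unsupplemented control, and see whether that better predicts the liter results. This costs nothing. Treat tracer brightness as a separate outcome, and keep the percentage of tracer-positive cells at 48 hours to flag failed transfections.

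Then make the following changes:

- Match the cultures across scales. Use the same seed culture, density, DNA per cell, complexing time and feeds. About 1 µg DNA per million cells and 3:1 PEI to DNA by mass is a usual reference point.
- Control aeration and evaporation. Start with 2.5 ml per well, a proper vented lid, humidity and about 225 to 250 rpm, adjusted for shaker orbit. Check that viable counts track those in flasks.
- Shrink the search. Fix the pool composition and test it at 0, 10, 25 and 40% of total DNA, using three independently made complexes each. Start related products at the previous winner.
- Confirm in 30 ml cultures in 125 ml flasks. Each uses about 3% of the DNA needed for a liter, so midipreps suffice and only the winner goes to full scale.
- Reduce the preparations. Leave out one tRNA at a time on a few representative products, then combine the useful genes on one plasmid. Check that it keeps the gain, because tRNA genes may compete for expression, and make a single large batch. Sequence the whole plasmid, since repeated cassettes can recombine.

Validate the revised screen on two or three products with existing liter data. If blocks still rank conditions poorly, screen 10 ml cultures in vented 50 ml tubes. If one ratio consistently comes within about 15% of the best, adopt it and optimize only poor expressers.

A stable tRNA-supplemented host could eventually remove those preparations altogether, but the months of development pay off only with a steady stream of products needing the same tRNAs.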